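An ingredient present in great excess can change a process through effects that would be negligible in small amounts.

In Bacillus cultures, concentrated MES buffer is added to hold an acidic pH. It can also suppress production of the bacterium's soap-like lipopeptides, possibly directly or through a contaminant, making acidity look unfavourable.

In sugar chemistry, pyridine serves as the solvent for making phosphate links. By sheer abundance it can attack a reactive sugar and displace the phosphorus group, wasting material. A bulkier solvent hinders this.

**Exercise**

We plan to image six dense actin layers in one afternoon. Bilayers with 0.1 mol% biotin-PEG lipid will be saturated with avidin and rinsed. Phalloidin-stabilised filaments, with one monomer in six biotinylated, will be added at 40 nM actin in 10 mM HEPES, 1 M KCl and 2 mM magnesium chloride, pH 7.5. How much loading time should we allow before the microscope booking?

**Solution**

The timetable assumes that the most plentiful solute is a bystander, as MES and pyridine were supposed to be. Although the chemistry differs, KCl also interferes. Positive avidin draws in negative actin, and salt probably screens this pull, leaving filaments short of the biotin pockets. Ten minutes at 1 M gives a nearly bare surface, so the booking could be wasted.

High salt does not spare biotin capture on avidin. Here the ingredient needs only diluting: load at 50 mM KCl. Allow two to five additions of ten minutes each, stopping when density plateaus, and rinse with five to ten chamber volumes at the same salt. Budget about an hour with chambers run in parallel. Include a seventh with biotin-blocked avidin to test specificity, and change to neutravidin if it retains many filaments.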